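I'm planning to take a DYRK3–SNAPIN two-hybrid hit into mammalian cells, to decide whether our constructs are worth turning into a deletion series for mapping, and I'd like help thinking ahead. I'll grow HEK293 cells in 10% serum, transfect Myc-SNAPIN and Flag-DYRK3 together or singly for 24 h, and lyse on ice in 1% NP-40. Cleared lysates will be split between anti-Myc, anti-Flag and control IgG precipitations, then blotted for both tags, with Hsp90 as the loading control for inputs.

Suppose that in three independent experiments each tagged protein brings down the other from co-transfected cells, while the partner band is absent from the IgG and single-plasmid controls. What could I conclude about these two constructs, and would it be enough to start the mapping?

Recovery in both directions across three experiments would be good evidence of association. The IgG control argues against sticking to beads or antibody, and the single-plasmid controls exclude either tag antibody capturing the wrong protein, provided the inputs show comparable expression.

Transfection will probably raise both proteins well above their natural levels, which can favour binding. That would matter for a claim about endogenous DYRK3 and SNAPIN. Your deletion series, however, will use the same tags, cells and expression conditions, so what you need is a reproducible full-length signal in this very system, and you would have it.

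You could conclude that Flag-DYRK3 and Myc-SNAPIN specifically co-precipitate from co-transfected HEK293 cells, supporting the two-hybrid hit and placing them in a shared complex, whether or not the contact is direct. Yes, that is enough to start mapping, with the full-length pair as the positive control alongside each set of deletions.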